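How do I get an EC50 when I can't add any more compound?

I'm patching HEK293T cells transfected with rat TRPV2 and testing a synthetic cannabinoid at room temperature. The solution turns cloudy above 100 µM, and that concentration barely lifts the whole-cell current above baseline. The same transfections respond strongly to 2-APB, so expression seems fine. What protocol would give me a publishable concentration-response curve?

The usual move is to sensitize the channel, apply each concentration for a fixed time at room temperature, and fit the amplitudes. The flaw is that a bigger response can still be a slow one. Even sensitized TRPV2 may be nowhere near a plateau after minutes with a weak agonist, so you underestimate the currents and distort the fit.

Prime with heat once, then **do all the dosing at 42 °C**.

Start with calcium-free solutions containing 5 mM EGTA in the bath and 10 mM in the pipette. Go whole-cell at 25 °C and clamp at −70 mV. With no agonist present, raise the temperature at 5 °C/s to about 60 °C. You should see inward current turn on sharply around 55 °C. Don't count on 2-APB to do the same job, and discard the coverslip after this cell because the others have been heated too.

Now lower the perfusate to 42 °C and leave it there. Switch the holding potential to 0 mV and deliver a ramp from −100 to +100 mV, at 0.4 V/s, once a second. When the baseline is steady, apply 10, 30, 60 and 100 µM, moving on only when the current stops growing. Fill in the steep region once you have pilot data.

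Subtract the primed 42 °C baseline and fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Make separate fits for −100 and +100 mV. If the curve is still climbing sharply at your solubility limit, call the EC50 unresolved. Otherwise, publish it as an apparent value for heat-primed channels at 42 °C, alongside identically heated vehicle and untransfected controls.

Experience with this method is narrow, and 42 °C is a practical choice that has not been optimized. Plot current against time to confirm that your compound really reaches plateaus.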